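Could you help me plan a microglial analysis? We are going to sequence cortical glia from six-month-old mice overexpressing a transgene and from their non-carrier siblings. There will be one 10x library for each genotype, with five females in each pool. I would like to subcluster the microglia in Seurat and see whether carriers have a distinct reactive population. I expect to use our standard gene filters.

Start by adding Cmss1 and Cdk8 to the genes you withhold from PCA. Standard filters overlook them, and both can be raised across a whole glial library, distorting subclusters in a way you could mistake for a carrier phenotype. I would do this without testing first, since you lose very little.

Put your normal exclusions, the overexpressed gene and its pseudogenes in `exclude`, and confirm that the symbols match your annotation. After selecting microglial variable features, run:

```r
exclude <- c(exclude, "Cmss1", "Cdk8", "Gm42418", "Malat1")
VariableFeatures(mg) <- setdiff(VariableFeatures(mg), exclude)
mg <- RunPCA(mg)
```

The last two genes are noncoding RNAs that can add unwanted variation. This is a serviceable list, without proof that it is superior, and your counts remain untouched.

For any remaining split by library, find genes shifting consistently across all major cell types, starting above an absolute log2 fold change of 1. Try dropping unrelated hits, but preserve coordinated programs such as interferon signaling, which may be real.

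Your design confounds genotype with animals and preparation, so obtain replicate libraries before presenting Cmss1 or Cdk8 as a transgene effect.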